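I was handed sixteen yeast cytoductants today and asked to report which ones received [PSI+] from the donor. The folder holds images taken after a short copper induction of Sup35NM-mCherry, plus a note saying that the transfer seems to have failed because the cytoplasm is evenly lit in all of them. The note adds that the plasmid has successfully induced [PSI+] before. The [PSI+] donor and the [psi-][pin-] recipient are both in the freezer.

The only reporter used was the mCherry fusion, which usually leaves established [PSI+] cells evenly lit. Successful and failed transfers could both give these pictures. Proteolysis probably removes intact fusion and leaves glowing fragments that cannot enter aggregates. The plasmid's history does not reassure me, because it can induce the prion and still fail to display it. For now, all sixteen are undetermined.

First, I will change the tag, which matters most. Sup35NM-GFP goes into the cytoductants, the donor and the recipient. Sup35NM-TagRFP-T would serve if I needed red.

Second, I will induce them side by side with 50 µM copper sulfate and image at the earliest time the donor has clear foci. Without foci in the donor, I will report no negatives.

Third, I will calculate cells with foci divided by fluorescent cells counted, and judge each clone against both parents. Rings and rods get their own column because they suggest fresh aggregation in [psi-][PIN+] cells.

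Fourth, I will verify the calls by looking for SDS-resistant Sup35 with semi-denaturing agarose electrophoresis.

If we want to diagnose the old plasmid, I will express each fusion in both parents and break the cells with glass beads under non-denaturing conditions. SDS buffer goes in at room temperature, as boiling destroys fluorescence. After SDS-PAGE, I will scan the entire gel for fluorescence, including the wells where aggregates remain. Fainter wells and stronger fragment bands in the donor with mCherry than with GFP would implicate cleavage. A Western cannot settle this, since it does not distinguish glowing fragments from dark ones.

I will skip PEP4 or PRB1 deletions and MG132, which do not bring the foci back. The protease is unknown and the mechanism is unproven, but I can identify the successful transfers without resolving either.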